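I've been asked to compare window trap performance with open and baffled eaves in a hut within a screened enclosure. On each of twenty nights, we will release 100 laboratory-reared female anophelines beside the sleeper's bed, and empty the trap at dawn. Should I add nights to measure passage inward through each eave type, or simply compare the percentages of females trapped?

Percentages mislead when the treatment erodes their denominator. A mass spectrometrist can overestimate chlorine that way, by normalising to ions that phosphorus in the sample has used up. With wild mosquitoes, baffles may restrict entry and lower the room count, lifting the trap's share without any extra catch. The evidence is mixed, so field trials need to check their counts.

Our mosquitoes, though, all start indoors, and we set their number. Baffles cannot alter that hundred, so a rise of twenty points means twenty more females in the trap. Entry measurements would add nothing to this question. I'll alternate the configurations and compare the percentages of released females trapped.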